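A hasty reader takes fewer S100B-stained cells to mean fewer astrocytes. Yet in lateral parts of the mouse corpus callosum, many of these brain cells lack that marker, so a shift in cell subtype can pass for a fall in number.

A vanished protein band can deceive too. Serum against a protein's tip may fail once a tag is joined there, possibly because the exposed tip is required. In both cases the target persists without its identifying feature.

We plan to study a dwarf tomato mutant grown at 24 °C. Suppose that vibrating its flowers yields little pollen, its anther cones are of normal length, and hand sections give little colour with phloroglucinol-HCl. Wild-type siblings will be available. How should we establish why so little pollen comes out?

A selective signal again represents a total, so a change of kind could be scored as a shortage.

| Target | Identifying feature |
|---|---|
| Astrocytes | S100B |
| Protein | Possibly its free end |
| Lignin | Mainly coniferaldehyde residues |

We might wrongly infer unlignified walls that trap pollen. Arabidopsis anthers can lose almost all this colour, probably through changed composition, while retaining lignin autofluorescence and opening normally. Their pollen aborts instead. For tomato, this is only a possibility to test.

Compare at least three plants of each genotype. Section anthers through flower opening to see whether the slits form on time. Use Alexander stain on unshaken anthers, because collected pollen cannot distinguish trapped grains from missing ones. Even if complementation restores both traits, don't call impaired dehiscence likely unless anthers stay shut or open late with pollen inside.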